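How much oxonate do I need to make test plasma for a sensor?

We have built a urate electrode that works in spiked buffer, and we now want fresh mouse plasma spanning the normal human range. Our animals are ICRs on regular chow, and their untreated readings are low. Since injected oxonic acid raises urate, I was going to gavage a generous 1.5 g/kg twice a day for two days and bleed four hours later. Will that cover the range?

Probably not. Those samples may look just like plasma from saline-treated mice. That oral schedule appears to inhibit uricase only partly, and the response to an injection won't tell you the response to a bigger gavage.

You can add inosine at 1.5 g/kg per dose, but plan on roughly 120 µM, which just touches the bottom of the human range. To test the electrode higher up, spike the plasma.

The inhibitor can work unaided in some settings. Seven daily oral doses of potassium oxonate at 250 mg/kg can elevate urate in Kunming mice, with kidney damage as well. Strain, dose, duration and assay all differ there, so you can't credit any single one.

Experience varies from lab to lab, so check on a small scale first. Compare saline with inhibitor, adding inosine and combination groups if you go that way. Bleed at around one, two, four and eight hours, measure urate with an established assay, and choose your collection time from that curve.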